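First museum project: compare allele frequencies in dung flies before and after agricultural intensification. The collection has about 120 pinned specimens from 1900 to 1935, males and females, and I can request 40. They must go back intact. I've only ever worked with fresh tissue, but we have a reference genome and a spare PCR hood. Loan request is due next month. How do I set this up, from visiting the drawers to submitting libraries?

Plan on nondestructive soaks and shallow shotgun sequencing. At the drawers, photograph labels, check identifications and choose 40 from sites you can resample. Lean towards the smaller sex (females in yellow dung flies), as larger bodies may decay longer before drying, though males give half the X coverage. The size effect is inconsistent, so pilot three small and three large flies. Get written permission for soaking.

Use the hood only if it's amplicon free and away from PCR products and fresh flies. Bleach it and include blanks. Soak overnight at 37°C in mild proteinase K buffer, rinse through ethanol and dry. Purify on silica with a short-fragment protocol, then build single-stranded, uniquely dual-indexed libraries, setting cycles by qPCR.

Screen at a million reads each, compare insert length and mapping rate by size, and have the curator inspect the pilot flies before continuing. Submit for 3 to 5× coverage, analysing both periods with genotype likelihoods and damaged ends masked. Forty flies will reveal only large shifts at individual loci.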